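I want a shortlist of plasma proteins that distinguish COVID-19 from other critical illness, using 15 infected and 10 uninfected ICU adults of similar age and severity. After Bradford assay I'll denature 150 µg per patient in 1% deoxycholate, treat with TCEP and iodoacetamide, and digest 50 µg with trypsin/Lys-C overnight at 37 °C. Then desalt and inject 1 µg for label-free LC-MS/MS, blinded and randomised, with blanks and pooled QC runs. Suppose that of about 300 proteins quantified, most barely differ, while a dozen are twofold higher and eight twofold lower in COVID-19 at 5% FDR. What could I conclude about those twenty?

My first thought is whether critical illness could distort the measurement across the board. Albumin falls and acute-phase proteins rise, so a fixed protein load represents different plasma volumes in different patients, and abundant peptides can suppress others or crowd them out of sampling. To manufacture twofold differences, though, that distortion would have to differ substantially between two similarly ill groups. I would then expect broad shifts or widespread missing values. Instead, about 280 proteins barely move and the rest go in both directions, so this is an unlikely explanation. I would only check that no hit rests on one peptide or mostly on imputed values.

Next I wonder about treatment. Matching severity does not match dexamethasone, heparin or time in intensive care, and these could plausibly shift a few proteins twofold. That would affect why those proteins differ, while leaving the measured difference real, so I would compare the hits against the drug charts and sampling days.

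I would conclude that these twenty are a sound shortlist of proteins whose relative plasma abundance distinguishes COVID-19 from other critical illness in this cohort. At 5% FDR, roughly one false discovery is a reasonable expectation, and the twofold estimates may shrink somewhat on repetition because they were selected as hits. They are not yet shown to be virus-specific, causal or able to classify individual patients. I would take them into targeted MS or immunoassays, measured per volume of plasma, in an independent ICU cohort that includes other pneumonias.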